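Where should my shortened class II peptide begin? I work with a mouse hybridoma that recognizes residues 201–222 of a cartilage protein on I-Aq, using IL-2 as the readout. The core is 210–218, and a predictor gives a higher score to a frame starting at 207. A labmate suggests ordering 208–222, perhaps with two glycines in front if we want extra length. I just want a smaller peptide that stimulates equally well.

Keep the four native residues ahead of your core, which means ordering 206–222. The familiar backbone contacts at P-2 and P-1 are not the whole contribution of the flank. Residues farther out can make a severalfold difference to potency, and because side chains matter as well as length, glycines are an incomplete replacement.

Residue 207 should stay unless removing it demonstrably helps or you require just one register. A higher prediction score does not show that the other frame interferes, and cutting it out may weaken yours. Leave the core anchors alone too.

To check, titrate the parent together with peptides beginning at 206, 207 and 208, and your labmate's glycine version. End them all at 222 with matching terminal chemistry. Fit each curve to baseline + (maximum − baseline) × dose / (EC50 + dose), and go shorter only if EC50 and maximum both reproducibly match the parent. This default has a thin basis, mostly one epitope and allele, and some peptides really do benefit from losing a rival register.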